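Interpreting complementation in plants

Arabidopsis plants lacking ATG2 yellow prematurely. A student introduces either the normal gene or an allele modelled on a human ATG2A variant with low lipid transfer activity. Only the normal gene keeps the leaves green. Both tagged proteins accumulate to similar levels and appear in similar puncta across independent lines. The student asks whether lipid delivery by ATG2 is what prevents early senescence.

The answer depends on whether the altered protein can still hold two membranes together. Puncta can form without such tethering, and every line would share any defect in it. Some human transfer mutants reportedly tether poorly, although this single, unquantified in vitro observation may not extend to plants.

Unless this allele has already been tested, purify both plant proteins and measure how well they draw fluorescent liposomes onto membrane-coated beads. Include subsaturating concentrations, which expose partial defects, and a blank without protein.

Next, follow transfer from donors containing 2% NBD lipid and 2% rhodamine lipid, dividing NBD fluorescence by the reading after solubilisation. Keep lipids, vesicle sizes and partners the same throughout. This assay cannot replace the first, because membranes that are poorly tethered also exchange less lipid.

Normal capture with loss of transfer supports the student's proposal. If capture is reduced or unmeasured, the thesis should state that the residues have a role beyond localisation, and that the yellowing could reflect defective transfer, defective tethering or both.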